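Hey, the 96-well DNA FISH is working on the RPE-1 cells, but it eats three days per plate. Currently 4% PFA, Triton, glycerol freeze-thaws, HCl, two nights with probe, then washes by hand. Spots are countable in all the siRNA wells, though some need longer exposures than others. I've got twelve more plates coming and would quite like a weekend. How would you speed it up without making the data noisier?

I'd cut hybridisation to one night and run plates in overlapping batches. Around 16 to 18 hours is usually enough, and it leaves your working pretreatment intact.

1. Pilot it first. Compare one night with two on spare wells, including controls and your dimmest siRNA conditions, since those will fail first. Use two plates started a day apart. Switch if spot counts hold, signal stays well above background and the fraction of nuclei with the expected count drops by no more than your usual replicate variation.

2. Fix on schedule and bank the plates. Keep the time after transfection constant, then store them sealed in PBS at 4°C for up to a week or so.

3. Run three batches of four. Pretreat and add probe on Monday, Tuesday and Wednesday, washing each batch the next morning. Finished plates will keep for several days in the dark at 4°C if imaging is the bottleneck.

4. Speed up the liquid handling. Use a multichannel with an aspiration manifold, or a gentle plate washer for the room temperature rinses. Keep the HCl, denaturation and hot washes precisely timed by staggering plates, and don't stack them on the heat block.

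5. Keep batches comparable. Make one probe mix for all twelve plates and freeze aliquots, seal with foil against evaporation, put controls on every plate and spread replicates across batches. A brief spin after adding probe clears bubbles.

I'd also settle on one exposure per channel, long enough for the dim wells without saturating the bright ones. If dimness follows plate position, suspect evaporation or uneven heating. If it follows the siRNA, check cell density and make sure missed spots aren't masquerading as a phenotype.

The freeze-thaws can often be replaced by 20 minutes in 0.5% saponin with 0.5% Triton, so add that to the pilot if they take much of your day. If one night proves too dim, keep two. Starting Monday to Wednesday still gets the last washes done on Friday.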